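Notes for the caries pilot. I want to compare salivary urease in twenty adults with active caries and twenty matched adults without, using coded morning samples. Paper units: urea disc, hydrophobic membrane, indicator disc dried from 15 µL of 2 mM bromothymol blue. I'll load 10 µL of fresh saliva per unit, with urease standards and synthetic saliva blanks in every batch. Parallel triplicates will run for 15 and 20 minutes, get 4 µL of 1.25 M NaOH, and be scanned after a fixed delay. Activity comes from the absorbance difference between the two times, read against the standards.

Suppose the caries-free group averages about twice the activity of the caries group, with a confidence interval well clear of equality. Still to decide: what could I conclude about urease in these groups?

If this comparison misled us despite good standards and blanks, we would look for something in real saliva that those controls lack. Ammonium is the obvious candidate. Saliva commonly contains a few millimolar, and NaOH converts it into the same ammonia that we measure from urease.

However, that starting ammonium is present in both the 15-minute and 20-minute units. Both get the same base and scanning delay, so subtraction removes its contribution and leaves the ammonia generated in the extra five minutes. The membrane also keeps liquid saliva and its nonvolatile buffers away from the indicator.

That cancellation needs a reasonably linear response, so could the background use up the indicator's range? We have 30 nmol of dye and roughly tens of nanomoles of starting ammonium, only part of which ends up reacting with it. Some compression is possible in ammonium-rich samples. But to manufacture our result, it would have to halve the response specifically in the caries group, which would need substantially more background ammonium. We would expect similar or higher ammonium in caries-free mouths, so compression is more likely to shrink the gap than create it. We can check using the scans already planned, by seeing whether both raw absorbances lie within the standards' responsive range.

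We could reasonably conclude that salivary urease activity under these assay conditions is about twice as high in the caries-free group, with the uncertainty given by our interval. That fits the idea that ammonia production helps counter acid in the mouth. It remains an association in saliva, so it does not establish that low urease causes caries or that plaque activity differs by the same factor.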